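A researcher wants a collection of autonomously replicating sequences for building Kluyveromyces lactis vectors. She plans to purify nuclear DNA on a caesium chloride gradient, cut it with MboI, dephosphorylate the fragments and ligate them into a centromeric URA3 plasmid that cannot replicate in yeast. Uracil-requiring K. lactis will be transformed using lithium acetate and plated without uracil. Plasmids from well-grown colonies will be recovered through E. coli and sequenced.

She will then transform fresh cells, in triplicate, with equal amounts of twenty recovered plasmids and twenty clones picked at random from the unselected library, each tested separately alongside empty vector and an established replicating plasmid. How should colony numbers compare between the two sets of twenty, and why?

I recognise this screen from Saccharomyces cerevisiae, where it works because origins need specific, uncommon sequences and circular plasmids without them rarely give colonies. In a host that replicated almost any DNA, random clones would perform nearly as well as selected ones. Does K. lactis have the necessary selectivity? It does: its origins are compact and depend on a motif of about 50 bp, and it also has point centromeres. The backbone's inability to replicate fits that picture.

With roughly one origin per several tens of kilobases and MboI fragments averaging a few hundred bases, I estimate that around one percent of inserts or fewer will be active. MboI will cut some origins, and vector self-ligation may add empty clones, but both mainly reduce library yield and leave the contrast intact.

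I also wonder about integration, since K. lactis joins nonhomologous DNA more readily than S. cerevisiae and could become Ura-positive without an origin. To spoil the comparison, though, such events would have to supply much of the recovered set. Uncut circles integrate inefficiently, and recovery through E. coli strongly favours free plasmids, so I expect only an occasional false candidate.

I therefore expect all or nearly all twenty recovered plasmids to give many colonies, broadly like the established replicating plasmid and roughly a hundredfold or more above empty vector, with some variation in strength. The random clones should give few or no sustained colonies, like empty vector. Most likely none will be active, though one would be unsurprising. The first selection has enriched for rare, sequence-encoded origin activity, which travels with the plasmid into fresh cells.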